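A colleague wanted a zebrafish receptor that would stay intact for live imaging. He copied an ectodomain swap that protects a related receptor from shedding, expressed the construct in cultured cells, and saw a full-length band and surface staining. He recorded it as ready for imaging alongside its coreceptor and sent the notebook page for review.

Neither observation shows that this receptor resists cutting or retains its regulation. Borrowed swaps can fail on both counts, as Robo1's does in Drosophila Robo3, although that cell-culture precedent cannot predict your outcome. Locate your receptor's cut by sizing deglycosylated fragments against truncations, then test small nearby changes alongside the swap. Accept a construct only if, at wild-type expression, the fragment's share of total cytoplasmic-tag signal drops, released ectodomain declines, and ligand and coreceptor still co-precipitate. Any coreceptor effect on the surface-to-total ratio must also survive.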